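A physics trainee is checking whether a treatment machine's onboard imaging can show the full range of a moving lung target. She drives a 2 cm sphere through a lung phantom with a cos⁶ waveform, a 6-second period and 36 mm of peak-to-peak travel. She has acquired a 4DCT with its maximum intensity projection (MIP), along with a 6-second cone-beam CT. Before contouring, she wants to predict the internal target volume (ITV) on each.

**1. How does the motion become an image?**

The MIP keeps each voxel's highest value across breathing phases, so even briefly visited positions stay bright. Fast cone-beam CT builds one image from views collected during a single breath. With cos⁶ motion, most views catch the sphere near exhale. Other positions appear at so few angles that they become faint, distorted smears. Scanning a whole breath therefore does not guarantee a whole envelope.

**2. What volumes should she predict?**

Amplitude A is half the travel, or 1.8 cm. For diameter d, the static volume is V = πd³/6 = 4.2 cc. The MIP should approach the swept volume, V + πd²A/2 = 15.5 cc.

The deciding step is to identify the regime, because the fast-scan envelope collapses abruptly. Up to 10 mm amplitude, expect the MIP volume. From 15 mm, expect only about 1.2V. Amplitudes in between must be measured, not interpolated. At 18 mm, she should predict **about 5 cc, a third of the MIP**.

Sinusoidal or hysteresis motion would retain much more, roughly four fifths at 15 mm. Changing the reconstruction algorithm or using another period between 4 and 8 seconds will not rescue cos⁶ motion. Metal artifact reduction can bring on collapse at 10 mm.

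**3. How should she check the prediction?**

She should threshold at −600 HU and remove artifacts manually in a fixed lung window. After registering on the stationary phantom body, she should calculate Dice overlap with the MIP contour. About 0.8 suggests a complete envelope, while a half or less suggests collapse, however dense and convincing the target looks. A 60-second scan should restore approximately the MIP volume. If she lengthens the period beyond the scan time, she also needs repeat scans.

These expectations rest on one target size, one scanner model and periodic phantom motion. Other sizes need an amplitude sweep, and patients and soft-tissue backgrounds are untested.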